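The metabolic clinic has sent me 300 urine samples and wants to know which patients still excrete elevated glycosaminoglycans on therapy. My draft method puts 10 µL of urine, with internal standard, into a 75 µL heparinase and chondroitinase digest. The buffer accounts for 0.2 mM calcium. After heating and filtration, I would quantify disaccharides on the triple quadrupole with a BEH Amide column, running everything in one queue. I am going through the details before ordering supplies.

A rushed run could label patients as high excretors simply because their samples came late, after isomer peaks had begun to merge. BEH Amide can lose resolution rapidly with digests like these, presumably through calcium, which my heating and filtering would leave in solution.

So I will order EDTA to preserve the column. Adding 3.9 µL of 50 mM stock gives 2.5 mM, and it must wait until the enzymes have finished. Is that enough for urine? A specimen with 6 mM calcium gives 0.2 + 6 × 10/75 = 1.0 mM in the digest. That leaves room, although I must count magnesium too.

All wells, standards and blanks included, then get 10 minutes at 95 °C, centrifugation, 30 kDa filtration and an equal volume of acetonitrile. I will buy regenerated cellulose plates, as polyethersulfone and polypropylene ones can bleed PEG-like polymers.

The evidence for protection is slim, and urine needs separate validation. I will chart resolution in a urine pool and check suppression with and without EDTA on our spare column.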